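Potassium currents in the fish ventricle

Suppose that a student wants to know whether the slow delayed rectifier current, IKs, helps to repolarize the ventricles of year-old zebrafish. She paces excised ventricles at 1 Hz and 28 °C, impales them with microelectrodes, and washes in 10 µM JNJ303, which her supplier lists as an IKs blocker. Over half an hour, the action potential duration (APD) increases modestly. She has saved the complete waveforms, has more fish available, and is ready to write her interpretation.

The supplier's description reflects mammalian pharmacology. On zebrafish Kv7.1/KCNE1, the IC50 of JNJ303 exceeds 100 µM, over a thousand times the human value, so prolongation at 10 µM is probably off-target. Chromanol 293B does block the fish channel, yet may prolong APD less. The size of an effect therefore cannot identify its source.

Begin by measuring APD at 25, 50, 80 and 90% repolarization, averaging about ten beats at baseline and at 10, 20 and 30 minutes. Include time-matched controls, because drift can rival a small drug effect.

The first decisive test is where the delay arises. Calculate APD80 − APD25 in milliseconds for every heart. This estimates phase 3, which IKs block should lengthen, typically by a few tens of milliseconds. Also calculate APD25/APD80, which should fall as the waveform becomes more triangular. JNJ303 instead lengthens APD25, leaves phase 3 without detectable change and does not lower the ratio.

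The second decisive test concerns repolarization reserve, since shape alone cannot separate IKs from IKr. Block IKr with 10 µM E4031 for 30 minutes, confirm a stable new baseline, and add the test drug with E4031 still present. The ventricle now relies more on IKs, so a true IKs effect should grow. Expect chromanol's percentage prolongation to roughly double and JNJ303's to stay about the same.

Finally, check potency by voltage clamping oocytes expressing zebrafish Kv7.1 with and without zebrafish KCNE1, because native channels may largely lack that subunit. Any activator needs the same check.

Credit IKs when waveform, reserve and channel results agree. An early delay with unchanged phase 3 suggests another target, which for JNJ303 remains unknown. With APD80 alone, report a prolongation that cannot be assigned to IKs, without calling it "consistent with IKs" or inferring KCNE1 involvement.

These expectations rest on few hearts, so run chromanol alongside as a check. Small phase 3 effects could be missed, and the patterns may differ in embryos, in other species or under adrenergic stimulation.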